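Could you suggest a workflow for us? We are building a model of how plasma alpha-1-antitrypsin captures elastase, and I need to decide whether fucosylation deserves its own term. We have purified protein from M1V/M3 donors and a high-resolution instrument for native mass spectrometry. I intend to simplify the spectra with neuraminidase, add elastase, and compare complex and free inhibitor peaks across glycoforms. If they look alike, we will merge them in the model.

Measure binding in untreated protein as well as digested protein before you merge anything. Monofucosylated M1V gives relatively more elastase complex than non-fucosylated M1V, and neuraminidase erases that difference while leaving the fucose attached. Your plan could therefore drop a term because of how the sample was prepared.

1. Split each sample into three. Leave one aliquot untreated. Digest the second with 1 unit of neuraminidase per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C. Incubate the third identically without enzyme.
2. Exchange them into 200 mM ammonium acetate and add the same substoichiometric dose of elastase.
3. Pair peaks that differ only by one fucose, 146 Da. Take care, since two fucoses (292 Da) resemble one sialic acid (291 Da).
4. Keep M1V and M3, which are 14 Da apart, separate. M3 shows no detectable fucose effect, so pooling could dilute the M1V difference.
5. Divide complex intensity by free inhibitor intensity for each glycoform. Divide the monofucosylated ratio by the non-fucosylated ratio to get F. A value above one means that the fucosylated form gives relatively more complex.
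6. Repeat independently to estimate scatter. If F differs between aliquots beyond that scatter, use the untreated value. If the enzyme-free aliquot also shifts, the incubation contributes, so try gentler conditions.

Is this sure to work? No. It avoids the loss caused by digestion, but the untreated spectra may be too crowded to resolve, in which case your conclusions apply only to digested material. F also compares intensities, so it cannot enter your model as a ratio of binding constants.

Rely on digests alone only for a variant, glycoform pair and protease where all three aliquots agree, with scatter smaller than any effect that matters to the model. Otherwise, decide on the fucose term from untreated protein.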